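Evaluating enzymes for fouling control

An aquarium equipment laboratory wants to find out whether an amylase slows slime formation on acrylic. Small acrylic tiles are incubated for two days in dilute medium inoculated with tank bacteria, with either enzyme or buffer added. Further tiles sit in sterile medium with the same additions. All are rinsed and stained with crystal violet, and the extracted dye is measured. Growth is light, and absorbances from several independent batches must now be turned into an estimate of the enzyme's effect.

An enzyme is a protein and may itself leave a stainable coating. Subtracting the sterile enzyme tile seems to correct for this, but bacteria might reduce the coating by digesting it or occupying the surface. The subtraction would then credit the enzyme with preventing slime that is still present. These mechanisms are unconfirmed, and behaviour on acrylic must be checked locally.

Begin by plotting the four uncorrected groups. Sterile enzyme tiles that clearly outstain inoculated enzyme tiles show that the background does not carry over unchanged. The reverse order does not prove that it does. Confirm also that untreated slime stains clearly above sterile buffer tiles.

Use those sterile buffer tiles to blank both inoculated groups, and test the treated-minus-control difference, D, across batches. List the interference, I, separately as sterile enzyme minus sterile buffer. If anywhere from none to all of it persists among bacteria, the effect falls between D − I and D, before sampling error.

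A D close to zero indicates no detectable staining change. Retained dye could account for a positive D smaller than I, but not for a clearly negative D. Examine tiles microscopically when the range leaves the decision open.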